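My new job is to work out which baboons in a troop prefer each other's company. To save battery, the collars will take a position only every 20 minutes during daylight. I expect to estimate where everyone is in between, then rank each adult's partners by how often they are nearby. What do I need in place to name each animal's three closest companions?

My rankings depend on individual pairs, so finding more contacts overall won't reassure me. Interpolating wild pig tracks can connect extra pairs while lowering rates between some animals of the same group. Some mule deer pairs lose contacts too. I don't know whether baboons will, but even a few declines could reorder a top three.

So I need two tables, one from recorded positions and one from predictions. I'll use 20-minute windows to match the collars, and a single close minute will be enough to count a window. Then I'll subtract the tables and list the partnerships that are new, missing, stronger or weaker.

If regular companions weaken, my own bookkeeping is the first thing to examine. I'll rerun a handful with identical fixes, timestamps, distance cutoff, allowed time gap and day count, and see whether each recorded contact has a predicted one in its window. If practically all do, I'll rank on the harmonised predictions. If losses remain, I'll hand over both rates and both companion lists for those animals.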